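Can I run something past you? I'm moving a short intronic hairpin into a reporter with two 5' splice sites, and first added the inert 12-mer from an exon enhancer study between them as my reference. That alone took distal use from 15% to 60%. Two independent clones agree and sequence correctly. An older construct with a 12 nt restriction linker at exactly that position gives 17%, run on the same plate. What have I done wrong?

Probably nothing. The 12-mer most likely isn't inert here, since the linker shows that adding 12 bases at that position does little. Inserts chosen for lacking exonic enhancers and silencers can still contain intronic regulatory motifs, which are short and numerous. Between competing 5' splice sites, these and exonic silencers both tend to suppress the proximal site. Against that reference, an equally suppressive hairpin would look inactive.

Check the insert and both new junctions for conserved intronic elements and hnRNP A1 or F/H motifs, then for pairing with the proximal site. A couple of targeted substitutions would test either, if you want the explanation.

To get on with the hairpin, use the linker as a provisional reference, provided the backbones otherwise match. Take your final baseline from several unrelated spacers of the hairpin's length, ideally six, screened the same way, since some shift splicing without a recognized motif. Your most informative controls will be a disrupted stem and a compensatory mutant that restores pairing, which separate structure from sequence effects.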